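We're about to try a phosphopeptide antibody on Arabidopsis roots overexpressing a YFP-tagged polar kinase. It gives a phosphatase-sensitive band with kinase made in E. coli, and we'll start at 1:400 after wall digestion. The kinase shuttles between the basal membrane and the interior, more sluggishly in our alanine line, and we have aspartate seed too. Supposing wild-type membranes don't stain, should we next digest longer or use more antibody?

Before either, ask what justifies expecting signal there. You know where the protein gathers, but not where it carries the modification. For anything that cycles, a modification tied to one brief step can be scarce in the place where molecules spend most of their time.

Your sluggish alanine line suggests that the step is internalisation. The band offers no reassurance about roots, since kinases can come out of bacteria already phosphorylated. You could spend weeks damaging tissue and raising background, then abandon a good antibody.

Abundant wild-type kinase can give no membrane staining in a successful run. The phosphorylated form is probably a short-lived pool inside the cell, so try accumulating it. Give 10 µM brefeldin A for 30 minutes before fixing, confirm that YFP collects internally, and look for antibody signal at those spots. Include untreated wild type, and treat the alanine line and a knockout lacking epitope-sharing relatives as well.

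Meanwhile, blot the aspartate protein with wild-type, phosphatase-treated and alanine samples. Many antibodies ignore mimics, but some bind them efficiently, and that epitope survives phosphatases. If yours does, stain the aspartate roots alongside. Should their membranes stain while wild-type membranes stay dark, penetration is unlikely to be the problem, and you can keep your digestion and dilution.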